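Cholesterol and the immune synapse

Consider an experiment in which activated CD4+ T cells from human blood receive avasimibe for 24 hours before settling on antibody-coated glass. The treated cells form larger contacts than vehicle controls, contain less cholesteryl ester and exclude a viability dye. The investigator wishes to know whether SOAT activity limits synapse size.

Repeat the imaging with pactimibe, matched for ester depletion, and separately with eliglustat, a selective glucosylceramide synthase inhibitor. Ester loss alone cannot establish mechanism, because avasimibe also suppresses this synthase, whereas pactimibe spares it. The evidence is limited, so measure plasma membrane hexosylceramide and ceramide too. A hexosylceramide/ceramide ratio consistently below each donor's vehicle value suggests suppression. Enlargement with only pactimibe, without sphingolipid changes, supports SOAT. Enlargement with only eliglustat supports the synthase, and with both, each may contribute. Agreement with the older synthase inhibitor D-PDMP is insufficient because it has other targets.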